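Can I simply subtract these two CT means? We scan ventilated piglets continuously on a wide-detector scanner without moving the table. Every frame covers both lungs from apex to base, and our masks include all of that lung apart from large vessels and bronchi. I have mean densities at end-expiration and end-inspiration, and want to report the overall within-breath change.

Yes, take inspiration minus expiration and average over your breaths. Trouble arises with a thin, fixed slice just above a pig's diaphragm. Density there tends to increase towards the hila by about 3 HU/mm, so inspiration draws denser tissue into view and masks some of the fall. Reports are mixed, and anyone using such a slice should check the gradient in adjacent slices. Your masks, however, contain the entire lung in every frame. Moving tissue stays inside the measured region, so your difference needs no adjustment for it.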